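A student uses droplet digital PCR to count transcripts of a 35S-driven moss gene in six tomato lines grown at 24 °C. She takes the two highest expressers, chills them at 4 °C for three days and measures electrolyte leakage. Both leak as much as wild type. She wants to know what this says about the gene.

**1. Can she conclude that it gives no protection?**

She cannot yet. Even with 35S, stress can deplete a transcript and hide a benefit. How often this happens is unknown, so she must check.

**2. What should she measure?**

She should assay every line and wild type, warm and chilled as in the leakage test, using at least three independent pools each. After normalizing to cold-stable references, she should divide chilled by warm expression to obtain retention.

**3. Which lines deserve testing?**

Those with the most transcript during chilling do. If all lose it, her negative result remains inconclusive.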